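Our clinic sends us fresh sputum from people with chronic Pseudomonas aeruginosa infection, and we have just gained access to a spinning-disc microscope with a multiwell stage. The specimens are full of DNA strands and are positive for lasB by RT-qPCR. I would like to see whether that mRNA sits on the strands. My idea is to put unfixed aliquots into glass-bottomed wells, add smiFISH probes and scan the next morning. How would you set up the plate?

Lay it out as a DNase I titration for each specimen. In sputum, as in biofilms, DNA blocks access to the RNA it carries, and untouched aliquots can look falsely negative. Mild digestion can brighten the signal by roughly an order of magnitude.

Give four wells 0, 0.02, 0.05 and 0.1 mg/mL RNase-free enzyme in calcium-supplemented 100 mM Tris, pH 7.5, with 25 mM MgCl2. Allow 30 minutes at 37°C. Avoid going much higher, because around 0.4 mg/mL you can expect to dissolve the sputum and lose everything.

Follow with a nuclease-free water rinse, 15 minutes in fresh 40% formamide/1× SSC at 22°C, and overnight probing at 37°C, sealed and dark. Wash and add 2 µM TOTO-1 for 15 minutes before scanning.

Use the gentlest dose that shows clear signal while the strands remain continuous, probably 0.05–0.1 mg/mL. Match that digestion in scrambled-probe and FLAP-only wells, and across any specimens you compare. Experience in sputum is slight and confined to lasB, so check strand survival against each untreated well.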